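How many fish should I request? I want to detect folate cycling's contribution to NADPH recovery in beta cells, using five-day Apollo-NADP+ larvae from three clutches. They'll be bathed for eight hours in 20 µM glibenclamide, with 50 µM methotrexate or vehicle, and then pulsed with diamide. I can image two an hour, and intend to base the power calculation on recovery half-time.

Before counting fish, consider what the difference between your groups represents. You will leave a blocker on for hours and attribute the result to one pathway. If it also touches a related process, the difference is biased, and replication only makes the wrong value more precise. Catalase, used to measure peroxide's share of honey's antibacterial action, also weakens a second ingredient, methylglyoxal, and so can exaggerate that share.

Your bias runs the other way. Eight hours of methotrexate abolishes the folate effect, possibly because it also inhibits NAD kinase and keeps stress from enlarging the NADP+ pool. You could spend all three clutches on a convincing false negative.

Leave the glibenclamide on for eight hours, but withhold methotrexate until one hour before each fish is imaged. Base the calculation on the plateau, since this treatment leaves recovery incomplete without detectably changing its half-time. Start with 10 to 15 fish per group, including co-treated and unstressed controls, and refine that number from a pilot estimate of the plateau deficit and its spread. At your imaging rate, stagger both additions by thirty minutes per fish.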